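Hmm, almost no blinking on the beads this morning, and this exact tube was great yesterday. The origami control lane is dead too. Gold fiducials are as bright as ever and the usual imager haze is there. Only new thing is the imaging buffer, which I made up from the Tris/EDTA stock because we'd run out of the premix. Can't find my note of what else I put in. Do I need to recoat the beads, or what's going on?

Don't recoat yet. Your new buffer is most likely missing its magnesium or salt, without which short imagers barely bind. Both samples failing points to something shared, while the gold and haze show that the optics work and imager is present.

Make fresh buffer with your usual imager concentration. If you don't have the premix recipe, these are standard:

- For origami and beads, use 5 mM Tris at pH 8, 10 mM MgCl₂, 1 mM EDTA and 0.05% Tween 20.
- For beads alone, PBS with 500 mM NaCl also works.

Flush it through the same bead lane, and blinking should return within minutes. For an even quicker test, add 1 µL of 1 M MgCl₂ to 100 µL of this morning's imaging mix. Check the stock label too, since concentrated EDTA would mop up that magnesium.

Judge recovery by the beads, because origami can fall apart without magnesium and may need a fresh lane. If the beads stay dark, try a fresh imager dilution, confirming that it matches your docking strand, on a new aliquot of beads. Low salt can also strip docking strands held by hybridization, so if only the new aliquot blinks, add docking strand back to the exposed beads. The original tube should be fine if it never saw this buffer.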